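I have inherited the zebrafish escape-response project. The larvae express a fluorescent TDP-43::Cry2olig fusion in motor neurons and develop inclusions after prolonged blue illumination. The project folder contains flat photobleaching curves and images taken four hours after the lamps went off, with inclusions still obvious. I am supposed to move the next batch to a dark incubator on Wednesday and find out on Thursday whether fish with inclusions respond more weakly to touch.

What tells me that the inclusions will be there on Thursday? The images only cover four hours. The flat curves show little exchange during a short recording, but material with a six-hour half-life loses just 0.2% or so each minute. I would never see that.

In worm neurons, such inclusions can stay immobile through six dark hours, then dissolve near twelve, and the fluorescence ends up largely nuclear. That timing is qualitative and belongs to one low-expression model. Results elsewhere are mixed, and fish inclusions might last much longer. I have to measure their lifetime in this line before choosing the assay time.

I'll assign different larvae to lights-off and to 1, 6, 12, 16 and 24 hours afterward, extending the series if Thursday's test falls later. Following one fish would be convenient, but my blue laser could keep rebuilding its inclusions. Cry2olig-only larvae will get identical treatment, because I cannot assume that even the tag relaxes quickly after such long exposure.

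I'll count along the same 20 micrometers of proximal axon each time. Calling the mean in illuminated fish N and that in age-matched dark siblings D, my surviving fraction is R(t) = [N(t) − D(t)] / [N(0) − D(0)]. If it drops, I'll look for intact neurons with mainly nuclear fluorescence, so that I don't mistake cell death for reversal.

The touch test belongs where R is still close to one. Meanwhile, I'll shift illumination to end on Thursday morning, start straight away, and finish within the four hours my images support. I'll also image clutchmates during testing.

For behavior I need dark-reared fusion fish, since the construct may be harmful without light, and illuminated Cry2olig-only fish. Any group left overnight goes down as a recovery group unless imaging shows otherwise. Weak escapes in that group could reflect damage that outlasted the inclusions.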